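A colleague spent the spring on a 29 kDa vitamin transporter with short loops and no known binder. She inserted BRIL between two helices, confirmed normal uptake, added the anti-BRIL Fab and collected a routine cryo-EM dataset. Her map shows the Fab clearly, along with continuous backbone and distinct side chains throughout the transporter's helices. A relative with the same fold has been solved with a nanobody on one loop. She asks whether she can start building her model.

She should go ahead with the map she has.

BRIL fusions cause trouble when their junctions bend. Refinement then locks onto the Fab and leaves the membrane protein as featureless tubes. In that situation, it can pay to move a relative's nanobody-binding loop and its supporting residues onto the target, then attach NabFab to the adapted nanobody.

Her transporter's own helices show distinct side chains, which means that this fusion is rigid enough. A clear Fab alone would not have established that. The relative's nanobody therefore offers no reason to remake the construct, and her uptake measurements support the fusion being functional.

The remaining work is ordinary model building. She should trace the helices, set the sequence register using bulky residues and refine in real space with geometry restraints. She should then check local resolution, stereochemistry and agreement between model and map, leaving any poorly defined loop residues unbuilt. Her report should identify the BRIL insertion and avoid treating the replaced loop or its junctions as native structure.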